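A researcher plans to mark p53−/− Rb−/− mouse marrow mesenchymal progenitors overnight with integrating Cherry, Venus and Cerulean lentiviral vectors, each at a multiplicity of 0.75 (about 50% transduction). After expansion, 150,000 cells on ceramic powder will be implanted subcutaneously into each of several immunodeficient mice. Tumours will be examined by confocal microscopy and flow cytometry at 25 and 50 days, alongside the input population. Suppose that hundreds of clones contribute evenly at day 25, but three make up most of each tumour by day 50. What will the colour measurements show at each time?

I'll follow the label from the vector onwards. With about 50% transduction per colour, I expect eight roughly equal classes: three single colours, three pairs, one triple and one unlabelled. Copy number and integration site add many shades, which daughter cells inherit.

Could fading or fluorescent protein burden mimic selection? Integrated vectors keep producing protein, so division doesn't dilute the label away. Silencing or a modest growth cost could dim cells or tilt the proportions, but would hardly compress hundreds of clones into three tight colour clusters in 25 days, especially after leaving them evenly mixed until then.

At readout, I lose track of the unlabelled eighth, which resembles host stroma. The chance that at least one of three winners is unlabelled is roughly a third, and two winners will occasionally share a shade. That could cause undercounting in some tumours without hiding the collapse in diversity.

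So at day 25 I expect a fine multicoloured mosaic and a broad flow distribution resembling the input. At day 50 I expect large uniform patches and about three dominant flow clusters over a minor mixed background, with winning hues differing between mice. Some tumours will show only two colours, often with a nonfluorescent tumour region.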